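A hasty reader, seeing that a vinculin mutant still won't form droplets with its partner talin, might decide that the mutated contact does nothing to keep vinculin shut. In fact, two contacts hold this adhesion protein closed, and either is enough. Disrupt both, and droplets appear. A component can matter even when its loss changes nothing.

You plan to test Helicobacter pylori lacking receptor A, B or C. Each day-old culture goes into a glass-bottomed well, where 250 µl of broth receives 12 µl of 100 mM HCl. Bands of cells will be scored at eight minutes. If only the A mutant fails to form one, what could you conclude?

Single removals judged by a final outcome can't distinguish a useless part from one with a backup.

| Vinculin | Bacterium |
|---|---|
| Two contacts | Possibly overlapping receptors |
| One contact weakened | B or C deleted |
| Protein stays shut | Band still forms |

You could therefore dismiss B and C wrongly. The missing band has no counterpart in the table. Your dose mixes to 4.6 mM, which can lower the whole well by about two pH units. Probably because of this, a bandless H. pylori mutant can outrun wild type in a local gradient. Restoring the gene wouldn't separate gradient from background pH.

Conclude only that A is required for banding after bulk acid addition. To assign sensors, leak 25–100 mM HCl from a microinjection needle at about 0.4 picolitres per minute, so that bulk pH holds. Film from five seconds before insertion until 30 seconds after, expecting wild type to clear in roughly ten. Add the species' fourth receptor to your panel, and test all four single deletions and their pairs, including B with C.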